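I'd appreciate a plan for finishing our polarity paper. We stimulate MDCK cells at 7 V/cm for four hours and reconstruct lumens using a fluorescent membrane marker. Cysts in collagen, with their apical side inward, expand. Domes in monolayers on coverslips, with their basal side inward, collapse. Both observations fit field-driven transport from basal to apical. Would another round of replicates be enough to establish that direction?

Replicates would preserve a confound. Only your domes are attached to a sheet that migrates in the field, and that movement probably breaches their rims. Once it stops, expect domes to expand too, which would contradict your model.

1. On flat monolayers at 7 V/cm, find the LY294002 concentration that inhibits PI3K just enough to halt migration. Try 25 µM, bearing in mind that 50 µM can reverse travel.
2. Peel away any silicone, give an hour of pretreatment and perfuse that concentration throughout.
3. Image stimulated and sham cultures, with and without drug, keeping each dome's surroundings in view.
4. Verify stalling dome by dome. Choose a speed threshold from shams while blinded to volume, apply it everywhere and present moving domes separately.
5. Normalize to baseline and compare stationary, stimulated domes against drug-treated shams.

If both structures fill, write that transport appears to run toward the lumen regardless of which surface faces it. Keep that conclusion tentative, because domes and cysts also differ in geometry and the inhibitor might influence transport.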